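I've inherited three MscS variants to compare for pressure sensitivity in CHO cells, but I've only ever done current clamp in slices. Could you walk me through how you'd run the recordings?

I'd use inside-out patches in voltage clamp and compare the pressure giving half-maximal current (P50), ideally with a high-speed pressure clamp. Record 24 to 48 hours after transfection, including wild type and GFP-only controls.

Start with symmetrical 140 mM NaCl, 2 mM MgCl2 and 10 mM HEPES, pH 7.3, and consistent 2 to 3 MΩ pipettes. Zero the offset and seal as in slices, with minimal suction. Instead of breaking in, pull away to excise. If you get a vesicle, pass the tip briefly through air.

Hold at +30 mV pipette potential, filtering at 2 kHz and sampling at 10 to 20 kHz. Apply 300 ms suction steps in 10 mmHg increments, 10 to 20 seconds apart, until the current plateaus. Expect single openings of roughly 10 to 20 pA, and keep the gain low enough to avoid clipping. Repeat a middle step afterwards, lengthening the rests if the response has shrunk, because MscS inactivates.

Fit each patch's normalized peak currents with a Boltzmann, using only patches that saturate. Aim for about ten per variant across three transfections, interleaving variants each day. Practise on wild type first. If the differences prove small, image the patch curvature and convert pressure to tension, since geometry alone shifts P50.

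If you fall back on cell-attached patches, small, flickery early responses may hide differences between variants, probably because the cytoskeleton initially resists stretch. This can happen with MscL but is uncertain for MscS, so repeat the series with full rests and, if larger, cleaner responses emerge, compare variants on those.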